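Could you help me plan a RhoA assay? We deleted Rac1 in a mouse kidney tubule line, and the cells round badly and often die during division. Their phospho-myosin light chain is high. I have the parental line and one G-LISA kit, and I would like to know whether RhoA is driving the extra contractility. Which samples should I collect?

Most people would start with a growing dish of each line, but those can read alike. Rac1 loss can raise RhoA specifically in G2, and cells in other phases dilute that signal.

Give each line three treatments that end together: vehicle, a double 2 mM thymidine block for G1/S (16–18 hours each, 8–9 hours apart), and about 9 µM RO-3306 for 16–20 hours for G2. Check enrichment by DNA content and survival before opening the kit. Match serum and subconfluent density.

Above all, lyse the G2 dishes on ice as soon as the block ends. Your knockouts could reach mitosis well before the controls after washout. Avoid nocodazole, which would hold them in the phase where they die.

Load equal protein and compare genotypes within treatments over three independent experiments. Blot for cyclins E and B1, phospho-histone H3, cleaved caspase 3, total RhoA, and phosphorylated and total myosin light chain.

The G2 evidence is limited, and arrest can alter signaling, so also test whether Y-27632 rescues rounding in unsynchronized cells.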